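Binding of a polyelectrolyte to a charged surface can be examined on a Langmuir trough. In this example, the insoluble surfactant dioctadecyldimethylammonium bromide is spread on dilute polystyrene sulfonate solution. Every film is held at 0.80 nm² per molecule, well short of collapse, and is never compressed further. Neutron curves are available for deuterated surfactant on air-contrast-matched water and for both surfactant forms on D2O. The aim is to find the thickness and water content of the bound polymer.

Before sharing parameters, consider whether the film carries extended structures. When surfactant collects beneath a monolayer as polymer-wrapped bilayer patches, their coverage can differ between isotopic compositions and may need separate fitting. Here, the surfactant is insoluble and has always had ample room at the surface. There is no surplus from which to build patches, so ordinary co-refinement is appropriate.

Use three layers, representing chains, headgroups and bound polymer. Give each a single thickness and composition across all three curves, and require equal molar amounts of chains and headgroups. Calculate each layer's scattering length density as Σφᵢρᵢ, where the component volume fractions φᵢ are shared and the component scattering length densities ρᵢ follow the isotopes used. Fit the curves simultaneously.

As a routine check, compare the fitted surfactant excess with the amount spread. An area A of 0.80 nm² gives Γ = 1/(N_A A), or about 2.1 μmol/m², where N_A is Avogadro's number. Inspect the residuals, then report one polymer thickness and one water fraction with their uncertainties. Freeing these by contrast would only weaken the constraints.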